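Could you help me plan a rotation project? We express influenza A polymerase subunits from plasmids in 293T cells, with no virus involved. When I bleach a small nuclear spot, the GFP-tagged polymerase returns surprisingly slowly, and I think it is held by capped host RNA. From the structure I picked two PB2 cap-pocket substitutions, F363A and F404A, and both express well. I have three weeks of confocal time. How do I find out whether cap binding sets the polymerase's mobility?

First establish that your mutant loses cap binding while keeping its association with RNA polymerase II (Pol II). Mobility largely reflects contacts with slow partners, so weakening another contact can mimic the result you expect. F363A forms normal trimers but loses most Pol II association and moves about fourfold faster. F404A keeps Pol II binding and normal mobility, but labs disagree on whether it is defective in cap-dependent activity.

1. Measure cap binding directly, and cap-dependent transcription, against wild type. A minigenome reporter alone is indirect.
2. Purify complexes through tagged PB1. Blot for PA, PB2 and endogenous serine-5-phosphorylated Pol II, and compare Pol II per recovered complex across replicates. The isolated C-terminal domain may miss contacts.
3. Add an independent mutant if you can. H357A/E361A assembles and lacks cap-dependent reporter activity, but its Pol II binding and mobility are untested, so run both checks.
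4. Put GFP on PB1. Compare wild-type trimer, mutant trimer and PB1-GFP plus PA alone, your fast reference.
5. Bleach about 1.4 µm² and image every 0.4 seconds for roughly 30 seconds. Sample about 30 cells over three transfections.
6. Calculate (spot − background)/(reference − background) and divide by its prebleach mean. For a uniform circular spot of radius w, the apparent diffusion coefficient is about 0.22w²/t½, where t½ is the half-recovery time. Look for unusually fast cells, which may lack a subunit.

If a verified mutant moves normally, cap binding is probably not a major determinant of mobility, although averaging could hide a small active fraction. If verified mutants disagree, suspect an extra defect in the one that changed. Transcription inhibitors give only supporting evidence and need subassembly and free GFP controls.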